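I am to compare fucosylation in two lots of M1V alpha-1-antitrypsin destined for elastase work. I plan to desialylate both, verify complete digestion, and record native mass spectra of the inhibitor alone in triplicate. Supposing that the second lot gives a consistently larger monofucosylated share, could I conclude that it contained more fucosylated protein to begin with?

One sialic acid weighs nearly the same as two fucoses, but verifying digestion disposes of that worry.

I am still using a cut-down molecule, and those can lose function, as when deleting a membrane anchor erases binding in a yeast two-hybrid test. Indeed, desialylation will remove core fucose's advantage in elastase binding, which probably relies on the outer sugars. But that can distort a result only if binding contributes to it. My samples contain no protease, and neuraminidase leaves every fucose attached.

So yes, I could draw that conclusion. I will process both lots identically, sum the intensities of matching glycoforms 146 Da apart, and report each lot's monofucosylated share with its replicate uncertainty.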